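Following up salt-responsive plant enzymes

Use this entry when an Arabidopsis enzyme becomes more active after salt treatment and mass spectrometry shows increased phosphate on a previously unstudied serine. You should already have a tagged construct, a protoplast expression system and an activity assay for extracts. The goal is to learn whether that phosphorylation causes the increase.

1. Build alanine and glutamine replacements together. Alanine alone may kill the enzyme, which would look like blocked regulation. At Ser-505 of mammalian phospholipase D1, alanine reportedly abolishes basal activity while glutamine preserves it. That precedent is too slim to predict your site.

2. Assay untreated protoplasts carrying each mutant (M), wild type (W) or empty vector (V). At matched expression, calculate (M − V)/(W − V), which discounts the plant's own enzyme. If background dominates, silence the native gene and use resistant constructs.

3. Before viewing salt responses, keep a mutant scoring near one within replicate variation. This matters most, because side-chain similarity cannot establish function. If neither qualifies, they cannot isolate the phosphate's role. Both would also score low if resting activity required phosphorylation.

4. Compare with wild type, with and without salt, reporting absolute activities and fold changes. A lost rise supports causation provided the kinase still activates and mutant phosphorylation falls.

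5. Include a catalytically inactive version to show complete loss of function, and a glutamate version as a possible phosphorylation mimic.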